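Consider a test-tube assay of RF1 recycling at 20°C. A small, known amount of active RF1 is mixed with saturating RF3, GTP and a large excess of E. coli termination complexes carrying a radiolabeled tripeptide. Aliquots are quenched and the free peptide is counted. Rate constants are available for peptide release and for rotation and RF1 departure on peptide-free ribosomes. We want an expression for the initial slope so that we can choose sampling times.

Each counted peptide comes from a ribosome terminating for the first time. RF1 therefore waits through an RF3-independent activation (rate ka), rotation (k3) and departure (kd). Sequential mean times add, so, neglecting fast binding and release,

T ≈ 1/ka + 1/k3 + 1/kd, and slope = active RF1/T.

Peptide-free ribosomes are already activated. Their constants omit the dominant first term, so even with release added they predict a slope roughly tenfold too steep. Plan for T near 25 to 30 s, sample over minutes, and calculate your own T from the slope. At 30°C, 1/ka falls below a second.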